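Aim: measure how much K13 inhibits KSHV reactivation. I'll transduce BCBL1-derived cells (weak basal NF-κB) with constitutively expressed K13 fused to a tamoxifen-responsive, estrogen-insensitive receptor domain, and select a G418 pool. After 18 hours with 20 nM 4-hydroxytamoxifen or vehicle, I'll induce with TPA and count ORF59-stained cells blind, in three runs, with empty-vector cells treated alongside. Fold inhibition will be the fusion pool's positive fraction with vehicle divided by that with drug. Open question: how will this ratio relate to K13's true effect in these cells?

My ratio treats vehicle as K13 off, so I first wonder about leak. A partly active fusion would suppress reactivation in the numerator and shrink the ratio. To halve my estimate, though, it would have to halve reactivation without drug. This receptor domain ignores estrogens in the medium and normally holds its partner largely inactive, so I have no particular reason to expect that much. I would also see it as vehicle-treated fusion cells inducing less well than vector cells.

Could the drug inhibit TPA induction itself? At 20 nM it is far below the micromolar levels that inhibit protein kinase C, and my treated vector cells test that too.

Some G418 survivors may express little fusion. As a rough example, 5% nonresponders would turn a true fourfold effect into about 3.5-fold. It would take a sizeable silent fraction to change the picture, which is less likely in a freshly selected pool.

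I expect the ratio to be a reasonable, perhaps slightly conservative, measure of how much activated K13 inhibits TPA-induced reactivation, on top of whatever the virus's own K13 does. I'll confirm that the vehicle-treated fusion pool resembles both vector groups and report the ratio as planned.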